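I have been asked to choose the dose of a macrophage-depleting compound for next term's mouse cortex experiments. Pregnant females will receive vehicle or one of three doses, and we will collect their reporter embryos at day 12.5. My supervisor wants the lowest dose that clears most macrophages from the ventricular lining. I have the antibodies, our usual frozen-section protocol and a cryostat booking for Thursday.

An empty lining has to mean depletion, yet cryosectioning and staining can empty it too, because nothing surrounds these cells. I could end up choosing too low a dose. Normalizing to vehicle won't rescue me, since losses may be uneven and the drug might weaken adhesion.

I'll cut 500 µm vibratome slices from agarose-embedded, unopened brains, immediately cover each with fresh agarose, and immunostain only once it sets. Then I'll count attached cells per area. Retention under this drug is untested, so I'll image slices before and after staining at every dose.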